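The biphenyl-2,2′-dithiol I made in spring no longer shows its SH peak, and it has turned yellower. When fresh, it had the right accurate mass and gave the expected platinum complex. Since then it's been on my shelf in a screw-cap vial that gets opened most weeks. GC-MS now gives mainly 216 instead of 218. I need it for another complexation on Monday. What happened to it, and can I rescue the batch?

It has almost certainly oxidised in air to the cyclic disulfide, dibenzo[c,e][1,2]dithiin. That accounts for the loss of two mass units, the missing SH and the yellow colour, and it is easily reversed before Monday. Dithiols can also oxidise in a GC inlet, but your missing SH peak says the bulk has changed.

I'd reduce it with sodium borohydride, trying a small portion first:

- Dissolve it at about 0.1 M in degassed THF and ethanol (1:1) under nitrogen. Add about 4 equivalents of borohydride in portions at 0 °C, then stir at room temperature for one to two hours. The yellow should largely fade.
- Cool in ice and slowly acidify to pH 1 to 2 with degassed 1 M HCl, venting the hydrogen in the hood. Keep air out until it is acidic, because the thiolate reoxidises much faster than the thiol.
- Extract into degassed dichloromethane, wash with water, dry and evaporate promptly. Skip the column if you can.

Check that the SH signal, near 3.3 ppm in CDCl3, integrates to two protons against eight aromatic ones. Trust that over GC-MS. Any oligomeric disulfide, which GC would miss, should reduce to the same dithiol.

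If reduction stalls, add more borohydride and warm to 40 °C, or fall back on lithium aluminium hydride with recovered, dried material in dry THF. To remove neutral impurities, extract the dithiol into degassed aqueous NaOH, wash with ether and reacidify immediately.

You could also reduce just what you need on Monday and use it directly, but destroy excess borohydride first, since it can give platinum black. If your target is a phosphine complex, a platinum(0) precursor can insert straight into the disulfide, avoiding the reduction altogether.

Store the rescued material in single-use portions under argon in the freezer, and degas the complexation mixture before adding base.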